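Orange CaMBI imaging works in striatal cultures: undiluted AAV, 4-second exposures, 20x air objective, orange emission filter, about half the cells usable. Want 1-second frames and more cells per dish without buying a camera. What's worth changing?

Take out the emission filter first. Luminescence needs none, and you're discarding light, including the sensor's blue emission. Then work down this list to make up the fourfold shorter exposure.

1. Bin 2×2 or 4×4, keeping several pixels across each soma.
2. Borrow a higher NA objective. At 20x, going from 0.4 to 0.75 collects about 3.5 times more light. A 40x oil lens helps dim cells but quarters your field.
3. Try fresh furimazine at twice your concentration, or compare fluorofurimazine.
4. Add a 0.5x camera adapter, which concentrates light and covers up to four times the area, vignetting permitting.

I wouldn't add more virus, since overexpression can harm neurons and make CaMBI form puncta, leaving cells fluorescent but barely luminescent and unresponsive. Check the unusable cells by fluorescence at high magnification. If they're punctate, dilute the virus or image earlier, around day four after transduction, letting daily puncta checks settle the timing. If they're evenly orange, better collection should recover many. If they're negative, revisit the capsid or promoter.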